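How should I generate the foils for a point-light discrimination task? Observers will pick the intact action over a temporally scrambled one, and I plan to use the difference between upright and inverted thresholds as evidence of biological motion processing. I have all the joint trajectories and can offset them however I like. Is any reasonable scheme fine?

No, you should desynchronize the joints inside each limb. Using three limbs of three joints, draw three random time offsets and assign that same set to each limb's joints in a newly shuffled order. Vary the offset range to find thresholds, and expect inversion to roughly double them.

Offsetting whole limbs gives nearly equal thresholds in both orientations, probably because the foil still looks human and suffers from inversion as much as the target. This contrast is unverified for single figures, walking or continuously visible dots, so try both schemes first for those.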